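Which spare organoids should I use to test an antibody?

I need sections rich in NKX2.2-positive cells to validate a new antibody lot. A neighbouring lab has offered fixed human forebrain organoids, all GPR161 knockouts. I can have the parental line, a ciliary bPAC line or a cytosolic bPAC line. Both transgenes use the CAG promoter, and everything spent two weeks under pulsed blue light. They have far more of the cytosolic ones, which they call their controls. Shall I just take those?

Best answer: Ask for the parental organoids, and skip both bPAC lines. Cytosolic cAMP has a reputation for sparing Hedgehog signalling, but that comes from zebrafish and cultured cells. In these organoids, a strongly expressed cyclase lit for weeks can suppress ventral fate from either location, much as continuous forskolin does. You could end up rejecting a good antibody because the tissue has few NKX2.2-positive cells. The organoid evidence is slim and the loss may be partial, so stain one sibling with your old lot before relying on the batch.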